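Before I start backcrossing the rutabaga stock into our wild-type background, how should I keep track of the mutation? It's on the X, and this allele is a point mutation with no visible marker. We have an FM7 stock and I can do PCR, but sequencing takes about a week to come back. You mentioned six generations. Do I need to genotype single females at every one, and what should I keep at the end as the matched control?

Yes, I'd genotype single females each generation, except the first, since all daughters of a mutant father are carriers. Pass the mutation through heterozygous females, because the X only recombines in females, and leave FM7 out for now because it suppresses the recombination you want.

Start with rutabaga males and wild-type virgins, then cross their virgin daughters to wild-type males. From then on, set up about ten single virgins with wild-type males each generation, let them lay for four or five days, and genotype the mothers once you see larvae. Half should be carriers. Continue from two or three positive vials, keeping them as separate lines for insurance.

Sequencing will barely slow you down, since results arrive about when the offspring emerge at 25°C. Look for a double peak at the site. For same-day answers, check whether the mutation creates or destroys a restriction site, and design a dCAPS assay if it doesn't. Either way, test known mutants, wild types and heterozygotes first, which also confirms that the stock still carries the allele. You could halve the genotyping by alternating male and female carriers, but you would also halve the rounds of X recombination.

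After six generations, cross single sons to FM7 virgins and genotype those males once they have bred. Cross the balanced daughters to FM7 males, then cross their Bar-eyed heterozygous daughters to non-Bar brothers and keep the non-Bar offspring. Backcross FM7 into your wild type in parallel, starting now, or it will bring foreign autosomes back in. Alternatively, skip the balancer by crossing mutant males to carrier sisters and genotyping for homozygotes.

For the matched control, make lines the same way from noncarrier brothers in the final generation, ideally two or three per genotype. Keep the parental wild type too. Some original DNA will remain around rutabaga, so confirm any key result with a second allele or a rescue, and sequence the finished stocks before testing behavior.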